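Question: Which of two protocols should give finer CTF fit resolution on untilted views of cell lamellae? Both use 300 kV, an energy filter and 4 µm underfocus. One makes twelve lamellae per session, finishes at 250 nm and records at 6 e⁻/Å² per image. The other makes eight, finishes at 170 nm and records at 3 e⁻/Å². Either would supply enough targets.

Best answer: Your protocols differ in how much depth gets collapsed into one measurement. The wider the range of conditions you average over, the more fine structure is smoothed away, and a stronger signal doesn't undo smoothing.

Here the range is one of defocus, and the outer Thon rings are probably what it removes. The first protocol's doubled exposure could flatter its score and lead you to choose the shorter fits.

Take the second. Within about 1–9 e⁻/Å², additional dose buys confidence but almost no fitted resolution, whereas thinner areas tend to fit further. Thickness doesn't explain all the variation, so check your first batch. Measure each site in its tomogram, plot that against the fitted resolution at zero tilt to the lamella, and lower the milling target if the fits still fall short.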